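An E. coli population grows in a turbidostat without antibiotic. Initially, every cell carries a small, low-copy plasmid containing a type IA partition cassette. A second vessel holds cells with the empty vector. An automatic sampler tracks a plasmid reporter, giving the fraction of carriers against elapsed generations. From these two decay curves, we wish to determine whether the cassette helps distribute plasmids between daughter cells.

The natural first move is to attribute any difference in decay to partitioning. Consider, though, what produces the curves.

With n copies distributed randomly at division, a daughter receives none with probability 2^(−n). Let partitioning multiply that probability by f. Ignoring growth differences, retention after g generations is approximately

R = [1 − f × 2^(−n)]^g.

Comparing curves isolates f only if n is unchanged. But ParB spreads from parS and may silence nearby replication genes. Each copy forfeited doubles the loss probability, which can cancel the benefit.

We must therefore protect n by confining ParB. Set a symmetric, high-affinity lac operator on both sides of the complete cassette, with the replicon, marker and reporter outside. An operator obstructs spreading only while LacI occupies it, so the essential companion is lacIq on the backbone. Host repressor alone can leave the curves indistinguishable. For the same reason, the medium must lack lac inducers.

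This blockade is inferred from limited retention evidence. Check it by running both plasmids with and without lacIq and comparing copy numbers by qPCR.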